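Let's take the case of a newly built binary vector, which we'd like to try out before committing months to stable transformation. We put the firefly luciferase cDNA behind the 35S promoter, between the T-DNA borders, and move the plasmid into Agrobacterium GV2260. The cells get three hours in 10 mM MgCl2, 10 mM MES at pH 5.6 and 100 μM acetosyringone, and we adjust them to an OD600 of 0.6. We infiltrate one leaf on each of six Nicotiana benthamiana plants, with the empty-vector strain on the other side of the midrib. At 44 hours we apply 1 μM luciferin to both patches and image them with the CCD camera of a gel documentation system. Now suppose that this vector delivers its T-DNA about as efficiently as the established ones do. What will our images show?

Your cDNA has no intron and 35S can be weakly active in bacteria, so it is worth asking whether Agrobacterium could produce the light itself. The empty-vector patch cannot exclude this. To mislead you, though, that leak would have to rival a strong plant promoter working in a large share of the infiltrated mesophyll cells, near peak expression. With normal T-DNA delivery, the bacterial contribution should be minor.

Substrate matters more for the exposure. At 1 μM, luciferin is well below saturation and far below the roughly 1 mM commonly applied, so check that the unit is intended. It could cost you roughly a hundredfold or more in brightness. Transient 35S expression in N. benthamiana is very strong and the background is low, however, so a CCD capable of long exposures will probably still detect it.

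I would expect luminescence confined to the luciferase patches, varying in intensity among the six leaves, with the empty-vector patches at background. Leave the leaves in darkness for several minutes to let chlorophyll afterglow fade, then expose for several minutes with the lamps off. If the signal is faint or absent, reapply luciferin at 1 mM before blaming the vector.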